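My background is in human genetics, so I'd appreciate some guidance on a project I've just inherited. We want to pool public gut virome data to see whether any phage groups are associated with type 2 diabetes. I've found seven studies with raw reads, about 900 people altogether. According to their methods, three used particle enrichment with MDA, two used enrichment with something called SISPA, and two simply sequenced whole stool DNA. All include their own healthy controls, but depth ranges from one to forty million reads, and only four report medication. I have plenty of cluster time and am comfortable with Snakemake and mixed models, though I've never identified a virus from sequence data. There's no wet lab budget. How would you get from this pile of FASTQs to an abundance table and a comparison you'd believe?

Process everything through one pipeline, estimate the diabetes effect within each study, then meta-analyse. MDA inflates small circular ssDNA phages (mainly Microviridae), SISPA (random-primed PCR) gives uneven coverage, and whole stool includes prophages, so abundances aren't comparable across methods. Microviridae can be just as dominant when SISPA runs straight from reverse transcription into PCR, so agreement with MDA may reflect a shared bias. This varies between labs, so check each dataset's protocol and Microviridae share, and rerun without that family.

Trim with fastp, remove SISPA tags and human reads, and assemble each sample with MEGAHIT. Identify viruses with geNomad and trim host flanks with CheckV, keeping contigs over 5 kb or at least 50% complete so small genomes survive. Cluster at 95% identity over 85% of the shorter sequence, then map reads back with Bowtie2 and tabulate with CoverM. Call presence at about 75% breadth, checking looser cutoffs for SISPA.

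Individual phages are rarely shared, so aggregate by taxonomy and by predicted host using iPHoP. Model prevalence and centred log-ratio abundance, adjusting for age, sex, BMI and log depth where available. Combine with random effects and FDR control, and repeat on subsampled reads.

Metformin is the main confounder because it alters gut bacteria, so compare treated and untreated cases where medication is reported. In the whole stool studies, check whether hits merely track their hosts. I'd believe an association that keeps its direction across methods and survives dropping each study.

Before launching, check for reused participants and for cases and controls sequenced in separate batches.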